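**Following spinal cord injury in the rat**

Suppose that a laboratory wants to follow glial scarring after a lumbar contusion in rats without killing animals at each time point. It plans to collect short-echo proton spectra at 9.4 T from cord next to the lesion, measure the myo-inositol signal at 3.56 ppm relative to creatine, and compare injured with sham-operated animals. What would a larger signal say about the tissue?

The answer depends on what the signal contains, since a glycine singlet overlaps the myo-inositol multiplet there. In mainly grey matter lumbar cord of female C57BL/6J mice at 9.4 T, glycine is abundant, and its fitted level climbs by roughly a third at peak experimental autoimmune encephalomyelitis. Myo-inositol usually becomes unfittable in those animals and may rise too. Whether injured rats behave similarly is unknown, so the laboratory must check its own spectra.

Put both metabolites in the basis set and acquire at a short echo time, such as 14 ms. Fit sham and injured spectra with and without glycine, compare the residuals, and count the unreliable estimates in each group. Inspect the correlation between the two estimates as well, because a smooth fit can hide one compound being traded for the other.

Give separate values only if glycine improves the fit and the estimates are reliable and separable in both groups. Otherwise report glycine plus myo-inositol. In either case, confirm scarring by histology before attributing a larger peak to glia.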